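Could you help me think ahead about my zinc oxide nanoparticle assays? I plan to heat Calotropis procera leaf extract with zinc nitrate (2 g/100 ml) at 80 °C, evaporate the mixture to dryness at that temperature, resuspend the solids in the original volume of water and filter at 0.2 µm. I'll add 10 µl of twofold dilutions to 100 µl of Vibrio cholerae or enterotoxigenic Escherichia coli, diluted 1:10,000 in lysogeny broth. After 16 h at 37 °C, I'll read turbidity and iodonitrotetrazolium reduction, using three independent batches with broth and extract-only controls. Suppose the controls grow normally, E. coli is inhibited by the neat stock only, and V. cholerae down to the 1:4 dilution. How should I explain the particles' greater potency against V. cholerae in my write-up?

Your preparation has no step that removes dissolved zinc. Drying and resuspending retains it, and the 0.2 µm filter passes it while removing larger aggregates. With no added base or calcination, much of the zinc nitrate probably never becomes oxide at 80 °C.

Is there enough to matter? Assuming the hexahydrate, your stock contains up to roughly 67 mM zinc, giving about 6 mM in the neat wells and 1.5 mM at 1:4. Low millimolar zinc inhibits these bacteria in rich broth, so leftover salt could explain your entire result, including the species difference. Extract-only controls cannot reveal this, and all three batches would share it.

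I would therefore report that V. cholerae was about fourfold more sensitive to the crude zinc-containing preparation, without crediting the particles. To test their contribution, run zinc nitrate at matched total zinc and pH, a particle-free ultrafiltrate, and washed particles, confirming any ZnO by X-ray diffraction. If the ultrafiltrate gives the same endpoints as the stock, soluble material accounts for the activity.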